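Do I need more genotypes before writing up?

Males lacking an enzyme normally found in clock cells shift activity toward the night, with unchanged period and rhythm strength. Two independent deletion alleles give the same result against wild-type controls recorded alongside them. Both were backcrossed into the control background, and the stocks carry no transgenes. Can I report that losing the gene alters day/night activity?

Yes. Additional controls such as UAS-lacZ and UAS-luciferase matter when you overexpress something with tim-Gal4, because making even an unrelated protein can shift day/night activity while rhythms stay normal. Your flies carry deletions and no transgenes, so there is no driven protein to control for.

Proceed with your matched wild-type comparison. Calculate (day − night)/(day + night) from each fly's mean activity, test each allele against wild type, and show day and night values too. Agreement between independent, backcrossed alleles supports the conclusion you propose.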